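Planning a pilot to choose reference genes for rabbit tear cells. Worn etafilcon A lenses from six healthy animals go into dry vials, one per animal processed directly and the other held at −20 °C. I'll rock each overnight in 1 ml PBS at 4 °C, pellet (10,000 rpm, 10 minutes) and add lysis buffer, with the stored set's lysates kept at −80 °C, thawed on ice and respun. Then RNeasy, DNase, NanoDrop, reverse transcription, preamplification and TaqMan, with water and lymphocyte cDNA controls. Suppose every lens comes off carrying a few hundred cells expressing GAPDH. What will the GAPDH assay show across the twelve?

A few hundred cells ordinarily supply ample GAPDH transcript for preamplified TaqMan, even when the RNA is too dilute for NanoDrop. This procedure, however, recovers only RNA that pellets after the overnight soak.

Directly processed lenses will lose some cells in cold PBS, but enough should detach intact for detection. The stored lenses undergo freezing and thawing without cryoprotectant, which ruptures cell membranes. Their RNA then has all night to leak into 1 ml of PBS and encounter tear and cellular RNases. The spin does not pellet free RNA, so most is degraded or discarded before lysis buffer arrives. With so few cells, that loss can reach the detection limit. Later storage at −80 °C is of little concern because the lysis buffer inactivates RNases.

The likeliest result is detectable GAPDH in the six directly processed samples, with the six frozen samples negative or much later and erratic. Water should remain negative and lymphocyte cDNA positive, since neither tests recovery. The split would reflect handling and say nothing about GAPDH's biological stability. Each lens should instead be extracted in lysis buffer immediately after removal, and that lysate frozen at −80 °C.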